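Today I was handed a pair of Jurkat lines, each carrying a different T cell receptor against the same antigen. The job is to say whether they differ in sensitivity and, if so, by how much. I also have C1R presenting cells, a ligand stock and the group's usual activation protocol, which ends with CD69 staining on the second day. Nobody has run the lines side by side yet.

What would staining on the second day tell me? It would show whether each receptor works. But CD69 builds up and then flattens, so the longer I wait, the more chance a weak receptor has to close the distance. One needing around ten times more ligand early on might look just as good by then. I will stop the cocultures at 4 hours.

That figure has a narrow evidence base, and these lines are new to me. My first run will therefore cover 2, 4, 6 and 20 hours, and I will move the harvest if necessary to catch the stronger line above baseline and still climbing.

I also need to rule out simple expression differences, so I will compare surface CD3 and ligand binding normalised to CD3.

For the main plate, each well gets 100,000 Jurkat cells and 50,000 ligand-treated C1R cells, in triplicate. I was asked how large the difference is, which means I need a dilution series. One concentration could only put the lines in order.

Vehicle-treated C1R cells will give me the baseline, and Jurkat cells without a receptor will reveal any receptor-independent activation. Plate-bound anti-CD3 will tell me whether both lines signal equally well in general. Those wells must stop with the rest, or a slow line could catch up there too.

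My panel is a viability dye, CD3, CD69 and CD20. I will keep live CD20-negative events to discard the C1R cells. I want CD69 brightness alongside the positive fraction, since cells can all cross a gate and still differ.

Then I will read off the dose each line needs for the same response and divide the weaker line's dose by the stronger line's. Unequal anti-CD3 responses would stop me from crediting that ratio to the receptors. If I find no gap, I will look earlier or test CD3ζ phosphorylation before writing that they are equivalent.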